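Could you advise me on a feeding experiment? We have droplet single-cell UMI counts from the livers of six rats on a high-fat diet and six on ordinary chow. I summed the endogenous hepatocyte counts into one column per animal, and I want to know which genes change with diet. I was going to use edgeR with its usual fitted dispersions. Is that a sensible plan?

Yes, go ahead. Fitted dispersions can mislead when they stand for technical noise between individual droplets, because noisy spike-ins, unequal depth or biology inflate them. That job calls for a Poisson baseline without spike-ins, checked on uniform RNA because experience differs between labs.

Your columns, though, are animals. A diet effect must stand out against natural differences between rats, so your dispersion should include biology. Filter low counts, normalise library sizes, estimate dispersions and run the quasi-likelihood test, controlling the false discovery rate. Inspect the dispersion plot as usual.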